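# Comparing digested and migrated dermal CD14+ cells

In healthy human dermis cultured for about 24 hours, the non-autofluorescent CD14+ cells that emigrate can be essentially the CD1c+ dendritic-like subset, while CD1c− macrophage-like cells stay behind. A pooled CD14+ gate then compares a digested mixture with one of its components. Because the subsets differ transcriptionally, this can look like maturation. Direct evidence for retention is thin and results differ between labs, so check your own material.

Where this split occurs, existing CD1c+ cells leave selectively, possibly through higher CCR7 expression. Sorted CD1c− cells do not gain CD1c over 24 hours in culture, although some might convert inside tissue, or emigrate and be lost through adhesion or death.

Whenever isolation methods recover different mixtures, composition can masquerade as a change of state. Don't assume this particular split in inflamed skin or longer cultures, but stain for CD1c by default.

## Procedure

This is a workable recipe rather than a proven improvement, and yields are small.

1. Separate the dermis using 0.14 U/ml dispase overnight at 4 °C.
2. Digest one portion with 200 U/ml collagenase type IV and 100 U/ml DNase I for 120 minutes at 37 °C. Use enzymes that spare your markers.
3. Culture another portion for 24 hours in RPMI with 10% FCS, 50 U/ml DNase I and 25 µg/ml gentamicin, then collect the emigrants.
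4. Gate live CD45+HLA-DR+CD3−CD19− cells, excluding autofluorescent and XCR1+ cells.
5. Check each preparation's CD1c boundary with a fluorescence-minus-one control. CD1c can fall slightly in culture, so first try including dim positives.
6. Compare CD14+CD1c+ cells from both preparations, sorting them for bulk assays. Keep the CD1c− fraction until you have checked migration.

Matched gates do not separate maturation from other effects of isolation and culture.

## Check

Using two or three donors, count both subsets in a fresh digest, among emigrants (including adherent cells) and in a digest of the remaining tissue. If CD1c− cells vanish or CD1c+ totals rise, culture each sorted subset for 24 hours to test for death or conversion before trusting the gate.

## Choosing a gate

A pooled gate is right for counting all CD14+ cells in a digest, and migration alone suits work needing only mature emigrants. Sorting is unnecessary when flow cytometry or single-cell analysis separates the subsets.

If CD1c− cells stay behind in roughly their starting numbers and emigrants are CD1c+, compare CD14+CD1c+ cells from both preparations. If many CD1c− cells emigrate, analyse each subset separately and confirm its identity with other markers.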